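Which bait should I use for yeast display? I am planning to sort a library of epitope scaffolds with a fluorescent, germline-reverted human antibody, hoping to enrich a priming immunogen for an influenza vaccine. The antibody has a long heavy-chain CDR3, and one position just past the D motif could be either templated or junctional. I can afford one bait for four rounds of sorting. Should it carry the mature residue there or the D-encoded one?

Let unexposed people's repertoires choose among all twenty amino acids. Every round enriches for binding to your bait, so an unusual junction could steer the library away from the B cells you want. In 30-residue loops resembling that of the HIV antibody PG9, the commonest residue at position 100p is neither the mature nor the D-encoded one. That is a reason to check your antibody too.

Get deep heavy-chain data from several unexposed donors. Revert the clearly templated D and J residues, then write a pattern from the D motif to the loop's end, with spacing fixed and a wildcard at your position. Accept germline or mature residues at mutated D positions, and leave the V-D junction free. Search loops of your length, counting each clonotype once per donor. The leader should recur across donors and survive removing any one of them.

That residue gives you a usable bait, although better immunogens are not a demonstrated result. Sort with it, and advance only scaffolds that also bind diverse natural precursors, which even strong bait binders can miss.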